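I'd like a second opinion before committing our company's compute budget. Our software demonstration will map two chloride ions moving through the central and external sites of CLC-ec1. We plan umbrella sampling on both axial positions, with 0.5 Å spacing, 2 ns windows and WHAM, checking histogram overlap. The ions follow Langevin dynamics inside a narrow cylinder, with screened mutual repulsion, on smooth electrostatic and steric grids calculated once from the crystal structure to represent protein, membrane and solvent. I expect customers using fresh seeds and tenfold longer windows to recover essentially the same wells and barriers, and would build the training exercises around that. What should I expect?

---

Reproducibility here depends on whether anything outside the two biased coordinates relaxes slowly compared with 2 ns. In an atomistic simulation of CLC-ec1, that would be a serious concern, because the gating glutamate, neighbouring side chains and pore water can rearrange slowly, shifting the free energy surface even when histograms overlap well. In this model, however, protein, membrane and solvent are fixed grids. Those motions do not exist, and longer runs cannot uncover them.

What remains unbiased is the sideways motion of each ion. Separate off-axis pockets could trap an ion, but a narrow cylinder and smooth grids leave little room for that. Exchange of ion order is not a hidden variable either, since both axial positions are specified. Chloride diffuses at roughly 200 square ångströms per nanosecond in water, so it explores an ångström within a few picoseconds. Even with tenfold slower diffusion, each window should contain many independent samples.

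The spacing of 0.5 Å is reasonable for ordinary restraint strengths, and the planned overlap check will reveal gaps on steep slopes. With no slow hidden coordinate, good overlap is meaningful support for the WHAM result. Fixed grids do limit how closely the barriers describe the real transporter, but customers will be sampling the same model, so that does not affect their agreement with the demonstration.

Fresh seeds and tenfold longer windows should very likely recover the same wells and barriers, with statistical noise about threefold smaller and the most visible differences at sparsely sampled edges. It is reasonable to commit the budget and build the exercises around that expectation.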